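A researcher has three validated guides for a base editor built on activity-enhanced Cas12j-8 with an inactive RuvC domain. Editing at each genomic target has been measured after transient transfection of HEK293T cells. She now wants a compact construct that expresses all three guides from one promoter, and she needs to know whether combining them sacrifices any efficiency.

**1. What would most people try first, and why is it excessive?**

They would insert tRNAs or ribozymes, because RuvC performs array processing in vitro. In HEK293T cells, however, this editor achieves roughly single-guide efficiency with spacers separated only by direct repeats. Editing reportedly continues without a 3′ HDV ribozyme as well.

**2. What should she build?**

She should join U6, three repeat-spacer units and a terminator. Insert length is guide number × (repeat + spacer), plus about seven bases and cloning ends. With 36-base repeats and 20-base spacers, that is about 175 before the ends, compared with about 315 with two tRNAs.

**3. What would justify adding more?**

Only underperformance specific to the array would. Since few guide sets have been examined, she should test hers against each guide alone and a three-plasmid mixture, fixing editor and total guide DNA. She then divides array editing by control editing, base for base. Equal losses in array and mixture suggest dose or competition. If only the array reproducibly lags, unproven options include reordering, a terminal repeat or a 3′ ribozyme, followed by internal processing elements.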